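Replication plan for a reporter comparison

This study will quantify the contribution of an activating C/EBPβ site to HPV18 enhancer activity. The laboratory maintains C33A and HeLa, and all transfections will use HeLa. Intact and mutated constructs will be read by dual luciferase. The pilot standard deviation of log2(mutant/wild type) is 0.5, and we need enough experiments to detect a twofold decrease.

Mutations of this kind can appear silent in C33A, perhaps because that line has little BRM or BRG1. Our host is HeLa, which supports activation through these sites, so ordinary power planning applies.

With standard deviation s = 0.5 and log2 effect d = 1, n = 8(s/d)² + 2 gives four independent experiments for roughly 80% power at two-sided 5%. We will test the mean log2 ratio against zero. Published effects are few and uneven, so the analyst should check the decrease in the existing pilot readings.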